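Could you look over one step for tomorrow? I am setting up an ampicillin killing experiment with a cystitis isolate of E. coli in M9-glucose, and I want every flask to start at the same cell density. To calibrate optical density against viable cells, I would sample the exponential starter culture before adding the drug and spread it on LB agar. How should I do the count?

Plate tenfold dilutions on LB agar as soon as you have read the optical density, so that both measurements describe the same population. Spread 100 µL in triplicate, choose plates with 30 to 300 colonies, and divide the mean count by 0.1 mL and by the dilution plated.

LB plates can badly undercount M9-grown E. coli that are recovering from ampicillin, which is why such survivors are counted in liquid. Your sample is taken before any exposure. Go ahead and set the inoculum from your colony counts.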